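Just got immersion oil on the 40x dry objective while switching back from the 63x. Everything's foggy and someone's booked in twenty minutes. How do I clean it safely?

This should take about five minutes, and fresh oil is very unlikely to have done any harm. Lower the stage, remove the slide and turn the 40x to where you can reach it. Blot the oil with lens paper without rubbing. Don't use Kimwipes or ordinary tissues.

Moisten a fresh, folded piece with the facility's lens cleaner, or pure isopropanol or ethanol if permitted. It should be damp but not dripping. Wipe lightly from the center outward, using a new piece each time, and expect three or four passes. Clean the metal rim too, since oil creeps back from there. If the lens is recessed, use lens paper folded to a soft point. Avoid acetone and xylene, which can attack cement and plastics.

Let it dry, then test on a clean slide that has never been oiled. Your current coverslip still has oil on it, so it will look foggy and may reoil the lens.

If the haze remains, check for a smear with your phone's light and give it another couple of passes. After that, tell the facility manager and the next user rather than scrubbing. Wipe the 63x before you leave, and in future clean the coverslip before switching back to the 40x.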